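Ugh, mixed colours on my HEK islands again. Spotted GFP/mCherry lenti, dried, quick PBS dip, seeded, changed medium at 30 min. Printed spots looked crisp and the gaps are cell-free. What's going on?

Most likely it's the PBS dip and the medium change. Dried virus seems to stay largely put if undisturbed, but rinsing may sweep it, or loosely attached cells carrying it, onto other islands. Empty gaps only show that growth is confined.

Skip both. Seed gently onto the dry array, leave it still for 30 minutes at room temperature, then incubate in the same medium. Cell-repellent gaps will keep growth on the islands. Your surface may behave differently, so run your usual routine alongside from the same print, and compare blank islands and intended signal.

If mixing follows print order instead, suspect pin carryover and use one pin per colour.

Should skipping the rinses fall short, print less virus, further apart, or switch to plasmid reverse transfection, which suits HEKs well.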